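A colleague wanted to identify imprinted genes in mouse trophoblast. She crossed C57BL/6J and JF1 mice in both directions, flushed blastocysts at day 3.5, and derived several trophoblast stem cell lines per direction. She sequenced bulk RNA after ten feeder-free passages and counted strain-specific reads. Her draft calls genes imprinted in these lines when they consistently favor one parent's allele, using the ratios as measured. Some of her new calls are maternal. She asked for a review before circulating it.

Her approach is sound. New maternal calls deserve suspicion when RNA comes from a dissected invasive placenta. There, maternal cells at the invasion front travel with the fetal tissue, and their specialized genes are too dilute in bulk decidua for a decidual correction to remove them. Her lines, however, came from blastocysts collected before implantation. They never touched decidua, and any RNA inherited from the egg is long gone after ten passages. A read bearing the mother's allele was transcribed from the embryo's own genome.

The ordinary analysis can go ahead as follows.

1. Count reads at reliable strain-specific SNPs, using an alignment that treats both strains evenly, and retain genes with adequate coverage in both crosses.
2. For every autosomal gene, take the JF1 share in lines with a JF1 mother and subtract the JF1 share in lines with a JF1 father. Positive scores are maternal and negative scores are paternal. A simple preference for one strain cancels out.
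3. Require a statistically significant absolute score of at least 0.4, reproduced across independently derived lines. Separate passages of one line do not count as independent replicates.
4. Handle X-linked genes separately, since maternal X expression is expected in mouse trophoblast.
5. Check that established imprinted genes favor the expected parent, because culture can disturb imprints. Nearby parent-specific methylation adds support to a new call, although some imprinting does not depend on it.
6. Report the genes that pass as showing imprinted expression in trophoblast stem cells, applying the same threshold to both parents.

There is no maternal contribution to estimate or subtract. Sequencing decidua, staining implantation sites or transferring embryos would address a source of RNA that her samples do not contain. She has already measured allele usage directly in fetal cells, and her draft limits its claim to those cells, so it is ready to circulate.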